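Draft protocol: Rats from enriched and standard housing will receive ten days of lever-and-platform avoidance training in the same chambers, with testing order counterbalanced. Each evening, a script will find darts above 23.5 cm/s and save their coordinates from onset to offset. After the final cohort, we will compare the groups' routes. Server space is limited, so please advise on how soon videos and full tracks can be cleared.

Comments: Differences in apparatus or time of day would ordinarily be the concern in a housing comparison, but shared chambers and counterbalancing deal with both.

The storage schedule rests on something else, which is that the archive keeps data only while a trigger is active. Triggered records omit the lead-in and the aftermath, because the process starts before the trigger level is reached and continues after the signal falls below it.

For a darting rat, those omitted moments can hold the departure from the lever and the arrival on the platform. The saved coordinates will undercount crossings, and a group that speeds up only near the platform could seem to spend its darts there without traveling. Once the full tracks are gone, nobody could tell a different route from different pacing.

A dart may be only the fastest part of a trip, so routes must be classified with the adjoining track before anything is cleared.

1. Merge fragments separated by less than 0.8 s, and take counts, speed and duration from these bouts.
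2. Extract a further 1 s on each side, confirming against video and aligned speed that this captures the movement.
3. Label bouts and extended paths as platform, lever, both or neither, keeping visit order and flagging overlaps with shocks or other darts.
4. Repeat with 0.5 and 2 s, and with equally long non-dart windows matched for rat, cue period and starting zone.
5. Keep the full tracks, which are small, and release the videos only after comparing the groups under both labelings.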